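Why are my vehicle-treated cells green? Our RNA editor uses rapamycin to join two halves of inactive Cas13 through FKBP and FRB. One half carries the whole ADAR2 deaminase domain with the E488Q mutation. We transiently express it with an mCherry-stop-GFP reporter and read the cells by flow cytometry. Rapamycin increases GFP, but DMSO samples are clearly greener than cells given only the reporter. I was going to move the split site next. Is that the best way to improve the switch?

Test the deaminase half without a guide before recloning. Rapamycin controls recruitment, while the enzyme stays active throughout. Overexpressed hyperactive ADAR2 can repair a stop codon unaided, presumably at folded regions of the transcript, and moving the split won't prevent that.

Measure GFP relative to mCherry, using identical gates and matched deaminase expression. You need reporter only (R), reporter plus deaminase half (A), those plus targeting guide (G), and everything with DMSO (D) or rapamycin (L).

Roughly, A−R is editing without a guide, G−A is the guide's addition, and D−G is uninduced reassembly. Your plan addresses only the last.

If (A−R)/(D−R) is large, compare deaminase variants, including wild type, and take the best L/D with enough editing. Don't assume that adding T490A will quiet E488Q, since the double mutant can increase both signals. Shorter guides will do little if G−A is small.

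The evidence behind this ordering is narrow, so trust your own controls, and confirm the winner by sequencing RT-PCR products.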